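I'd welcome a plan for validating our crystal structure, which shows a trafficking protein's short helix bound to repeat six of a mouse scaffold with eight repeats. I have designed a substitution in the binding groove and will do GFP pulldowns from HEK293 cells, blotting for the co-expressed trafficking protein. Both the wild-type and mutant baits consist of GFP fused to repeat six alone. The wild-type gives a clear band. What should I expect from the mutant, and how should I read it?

Expect less binding, and read a loss as support for your interface. Damaging a binding domain can raise recovery when a protein folds back on itself and the mutation uncovers similar sites elsewhere in the chain. Your bait contains only repeat six, so it has no other repeats to uncover, and the ordinary comparison is appropriate.

Run wild-type, mutant and GFP alone side by side, using equal amounts of lysate and identical washes. Check that partner input is comparable and that both baits are soluble and intact. Keep the blot within its linear range, divide the partner signal by captured bait, and repeat in at least three independent experiments.

A fall towards the GFP-only level shows that the residue matters for binding, provided that the mutant still folds. Circular dichroism or a thermal melt of the purified repeat can check that. Alanine substitutions on the buried face of the partner's helix would confirm the interface from the other side. If recovery is unchanged, the residue may contribute little, so try a more central contact.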